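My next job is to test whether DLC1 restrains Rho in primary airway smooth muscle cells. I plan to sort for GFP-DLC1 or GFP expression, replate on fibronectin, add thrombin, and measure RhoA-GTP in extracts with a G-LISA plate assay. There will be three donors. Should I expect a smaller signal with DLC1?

Poor transfection would be the usual concern, but sorting takes care of that.

Still, each extract collapses a whole cell's geography into one value. If a protein acts on a small portion of its target, the larger, unaltered portion sets the reading. I remember that Akt-associated changes in a protein complex vanish when all copies are collected, because Akt binds so few.

Here the small portion could be basal-membrane Rho. In primary endothelium, DLC1 can block its activation by thrombin without lowering total RhoA-GTP in pull-downs, and G-LISA probably dilutes the effect too. For smooth muscle this is only my suspicion, since DLC1 does lower the total in HEK293T cells. I can't promise a drop, and I mustn't read its absence as inactivity.

To settle it, I'll image the basal membrane alongside the G-LISA, using total internal reflection fluorescence (TIRF) and the active-Rho relocation sensor dT-2xrGBD. I'll first confirm that thrombin recruits the sensor in GFP and catalytically dead controls, normalising each cell to 3 minutes of baseline. If inhibition is local, wild-type DLC1 should flatten that rise while the G-LISA response persists.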